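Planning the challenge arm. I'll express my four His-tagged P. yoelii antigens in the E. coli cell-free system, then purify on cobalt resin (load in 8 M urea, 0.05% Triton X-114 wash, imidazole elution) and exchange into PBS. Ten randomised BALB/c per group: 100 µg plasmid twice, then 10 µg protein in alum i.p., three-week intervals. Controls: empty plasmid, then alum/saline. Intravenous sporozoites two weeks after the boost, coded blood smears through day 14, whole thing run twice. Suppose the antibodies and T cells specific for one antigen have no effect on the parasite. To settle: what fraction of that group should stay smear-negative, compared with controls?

I'll start with what it takes for a mouse to stay smear-negative. Essentially every injected sporozoite has to fail, because one productive liver infection releases thousands of merozoites, which multiply to detectable levels well before day 14. If the antigen-specific response does nothing, something else would have to eliminate the whole inoculum.

My first candidate is bacterial material carried over from the cell-free extract, since the alum/saline controls don't receive it. Endotoxin can trigger cytokines that suppress liver stages, so the mechanism is real. However, denaturing purification and the Triton X-114 wash should remove much of it, and that innate effect is strongest within hours to a few days of exposure. To change my answer, the residue from one 10 µg protein dose would have to block liver infection completely two weeks later. That seems very unlikely, and even a 90% reduction in liver burden would typically just delay patency by about a day. Nonspecific stimulation from plasmid DNA and alum is matched in the controls.

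I also wonder whether the challenge itself could leave mice uninfected. The dose isn't stated, but P. yoelii is highly infectious intravenously in BALB/c mice, and a usual dose of roughly a hundred or more good fresh sporozoites should infect virtually all of them. A poor preparation or missed tail vein could produce negatives, but those would affect both groups alike, provided I interleave the injections.

I therefore expect about 0% of that group to stay smear-negative, the same as the controls: 0 of 10 in each run, or 0 of 20 overall, with perhaps an occasional technical miss in either arm. Both groups should become patent at about the same time, roughly days 3 to 6 depending on dose. The planned controls are adequate for that comparison.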